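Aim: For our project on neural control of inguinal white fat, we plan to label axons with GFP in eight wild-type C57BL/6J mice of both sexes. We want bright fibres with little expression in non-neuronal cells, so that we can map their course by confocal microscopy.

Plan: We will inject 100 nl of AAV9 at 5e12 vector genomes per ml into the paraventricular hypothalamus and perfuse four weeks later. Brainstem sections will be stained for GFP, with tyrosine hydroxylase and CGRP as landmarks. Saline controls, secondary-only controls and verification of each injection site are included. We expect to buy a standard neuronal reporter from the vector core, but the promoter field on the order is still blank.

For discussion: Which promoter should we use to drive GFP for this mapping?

AAV9 can enter glia as well as neurons, so the promoter will largely decide which cells around our injection make GFP. CAG or CMV would be bright but would probably label astrocytes too, which is what we want to avoid. Human synapsin is strongly biased towards neurons and should work across the mixed cell types of the paraventricular hypothalamus, whereas CaMKII could favour some over others.

The usual worry with synapsin is that weaker expression might leave thin, distant axons invisible. We are delivering about 5e8 genomes, allowing four weeks for GFP to fill the fibres and then amplifying it by staining, so we expect enough signal in the brainstem. Nor do we need expression in sympathetic or sensory ganglia. Although the project concerns fat, the cells we are labelling and the axons we are imaging are all in the brain.

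Autofluorescence and nonspecific antibody binding could resemble fibres, but our saline and secondary-only controls should reveal them. Saline sections stained for tyrosine hydroxylase and CGRP will also show any bleed-through from those channels. Checking each injection site will tell us whether neighbouring nuclei contributed axons.

Those controls would not catch real GFP made by neurons elsewhere. AAV9 can be taken up by terminals and carried back to cell bodies, and catecholamine neurons in the medulla project heavily to the paraventricular nucleus. If some become labelled, their local processes could pass for descending hypothalamic fibres in the very regions we are mapping. We expect this to be minor with 100 nl, and it does not favour another general promoter, since any of them could express in those cells. Our planned staining should make it recognisable, because we would see green cell bodies in the brainstem, often positive for tyrosine hydroxylase.

We should order the core's standard AAV9 with the human synapsin promoter, listed as hSyn, driving EGFP, and go ahead as planned. We are confident it suits this mapping. As we image, we will note any GFP-positive brainstem cell bodies and treat the fibres around them as being of uncertain origin.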